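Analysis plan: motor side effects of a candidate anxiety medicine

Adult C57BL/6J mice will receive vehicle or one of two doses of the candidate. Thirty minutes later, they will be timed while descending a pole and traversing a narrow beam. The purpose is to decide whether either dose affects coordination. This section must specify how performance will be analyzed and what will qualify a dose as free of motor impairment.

Completion time alone will not clear a dose. In the BACHD and young N171-82Q models of Huntington's disease, impaired mice can finish these tasks sooner than controls. Results differ among laboratories, and we will treat a similar effect in drug-treated mice as a risk to check with our own animals and apparatus.

All trials will be filmed. An observer blind to treatment will score time, pauses, slips, slides and falls, and each mouse will also be tested on the rotarod. Each dose will be compared with vehicle using two-sided tests on per-animal summaries.

Where dosed mice finish sooner, we will repeat the analysis without sliding trials and, separately, with pauses subtracted. A difference removed by the first will point to sliding. One removed by the second will be reported as more pausing in controls, without assigning a reason.

A dose that increases errors or shortens rotarod latency will be classed as impairing, even if completion is equally fast or faster. We will clear a dose only when times, errors and rotarod performance all support preserved coordination.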